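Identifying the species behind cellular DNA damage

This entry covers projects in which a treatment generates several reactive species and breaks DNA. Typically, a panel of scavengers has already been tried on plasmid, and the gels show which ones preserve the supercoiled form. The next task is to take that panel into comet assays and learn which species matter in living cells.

Comparing only exposed samples can mislead, because a scavenger's own damage can mask protection. Carboxy-PTIO protects plasmid, yet alone can produce visual scores near 60% in lymphocytes. Findings differ across cells and assays, so verify each reagent locally.

1. First test every scavenger and solvent on unexposed cells under the exact assay conditions, alongside buffer and a positive control. This matters most, because plasmid cannot reveal harm that requires a living cell.
2. If damage exceeds buffer beyond replicate scatter, reduce the dose or incubation and recheck plasmid protection. Replace reagents that cannot be both harmless and effective.
3. Run scavenger and vehicle at zero and several nonsaturating exposures, in at least three independent experiments, to separate baseline from response.
4. Plot raw scores, since subtracting the baseline makes a toxic reagent's high, flat curve resemble perfect protection. Real protection starts low and rises more slowly than vehicle.
5. Confirm with an unrelated scavenger, because most have several targets.

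Without a clean unexposed control, report the species' cellular role as undetermined.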